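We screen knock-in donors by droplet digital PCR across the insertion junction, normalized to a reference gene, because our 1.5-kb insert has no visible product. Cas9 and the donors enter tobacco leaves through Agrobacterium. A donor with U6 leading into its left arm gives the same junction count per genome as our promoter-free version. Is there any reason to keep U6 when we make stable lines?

There may be, because whatever the instrument, you have tested just one placement. Build a matching donor with U6 outside the right arm, reading back toward the insert, and keep the release guide sites outside everything. Compare all three with identical Cas9 and guides in at least three independent infiltrations, dividing normalized junction counts by the promoter-free value. Advance the highest.

Moving U6 can turn no benefit into a severalfold one, though evidence is sparse and the better end may vary. Check before replacing or dropping it, since promoter-free donors may yield no stable knock-ins.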